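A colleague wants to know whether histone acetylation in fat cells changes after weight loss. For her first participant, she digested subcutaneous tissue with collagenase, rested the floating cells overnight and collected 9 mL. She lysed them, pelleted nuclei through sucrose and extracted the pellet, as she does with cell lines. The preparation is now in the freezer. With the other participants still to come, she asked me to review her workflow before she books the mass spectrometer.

Homogenize the remaining samples as whole cells in 0.33 M sulfuric acid, omitting nuclear isolation. Try one packed-cell volume. Spin gently, discard the oil, and rotate pellet and liquid together for two hours at 4°C before clarifying and precipitating.

Preparing adipocyte nuclei can lose half the histone or more, leaving scarce acetylated peptides hard to measure. These cells are nearly all fat, so the direct extract should still be roughly two-thirds histone. Evidence is limited, so check recovery by H3 immunoblot against equivalent whole cells. Exclude the differently prepared first sample from the comparison.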